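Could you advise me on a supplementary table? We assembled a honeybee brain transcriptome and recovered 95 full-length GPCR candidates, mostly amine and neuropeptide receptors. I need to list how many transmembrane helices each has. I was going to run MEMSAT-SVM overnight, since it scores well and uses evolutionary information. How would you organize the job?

Start by auditioning several predictors on well-characterized insect amine and neuropeptide receptors, scoring each group separately with signal peptides removed. Good overall scores, evolutionary information and a classic fold tell you little about one family, where a single flaw can recur in half the sequences.

Fill your table from curated annotations where possible. Elsewhere, use a consensus that weights tools by accuracy (0 to 1) and close homologs' experimental topology by about 20. Review every departure from seven.

Reports conflict even over which tool wins on GPCRs, so let your own controls settle that.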